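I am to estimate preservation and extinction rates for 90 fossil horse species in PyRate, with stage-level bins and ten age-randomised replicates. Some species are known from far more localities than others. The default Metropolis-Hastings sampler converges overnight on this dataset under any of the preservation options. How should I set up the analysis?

Uneven records suggest Gamma heterogeneity among lineages (-mG), and a richer model makes me wonder about trusting a steady trace. A chain confined near its start can look precise while another settles elsewhere. That can happen when thousands of taxa force a switch to Gibbs sampling and -mG is kept: replicates look stable but disagree greatly on preservation, probably from poor mixing. Dropping -mG there brings Gibbs almost exactly into line with the default sampler.

Nothing forces that switch on me, though. I have 90 species, and Metropolis-Hastings converges on them, so I have no reason to sacrifice a useful part of the model. I'll choose the preservation model with -PPmodeltest, add -mG, and run the default sampler. After the ordinary convergence checks, I'll discard the burn-in and pool the replicates.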